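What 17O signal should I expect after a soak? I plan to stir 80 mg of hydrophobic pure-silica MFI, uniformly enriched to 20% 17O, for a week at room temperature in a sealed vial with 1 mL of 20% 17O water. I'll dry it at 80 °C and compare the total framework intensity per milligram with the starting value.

Best answer: Long contact between a labelled solid and a liquid often means trouble, because atoms can cross over while the structure stays intact. For that to change an isotope content, however, the two sides must differ in enrichment.

In ordinary water they would. Hydrophobicity doesn't stop silica zeolites from exchanging oxygen, and MFI could lose about a third of its label in a stirred week, with little change in diffraction.

Your water and framework are both at 20%. Exchange will still occur, but arriving oxygen is as likely to be 17O as departing oxygen. Expect the same intensity per milligram within measurement error, and use your usual number of scans on the dried powder.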